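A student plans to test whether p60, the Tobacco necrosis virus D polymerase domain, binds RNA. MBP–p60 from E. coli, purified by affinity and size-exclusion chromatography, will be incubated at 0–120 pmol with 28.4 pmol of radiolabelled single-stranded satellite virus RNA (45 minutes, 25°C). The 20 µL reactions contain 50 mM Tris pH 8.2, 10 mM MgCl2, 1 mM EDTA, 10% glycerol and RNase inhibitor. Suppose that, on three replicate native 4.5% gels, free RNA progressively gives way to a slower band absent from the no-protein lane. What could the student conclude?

If the apparent binding were false, the likeliest explanation would be that something else in the protein preparation shifted the RNA, which a no-protein lane cannot reveal.

One candidate is a co-purified E. coli RNA-binding protein. However, the RNA is at about 1.4 µM, and the fusion reaches 6 µM, only a fourfold excess. Shifting most of the RNA would take tens of picomoles of binder. The top dose is roughly 12 µg of protein, so a 1% contaminant of 50 kDa would supply only about 2 pmol. A contaminant would have to be a major component, which is unlikely after affinity and size-exclusion purification.

The other candidate is the tag. MBP is an acidic protein with no appreciable RNA affinity and is routinely used in such assays, so it is unlikely to produce this shift. An MBP-only lane would confirm that cheaply.

The student can reasonably conclude that MBP–p60 binds this single-stranded RNA in vitro, almost certainly through p60. The gels do not establish sequence specificity or a preference for single strands, which would need competitor RNAs. With RNA at micromolar concentration, the midpoint may largely reflect titration of the probe and should not be reported as a dissociation constant.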